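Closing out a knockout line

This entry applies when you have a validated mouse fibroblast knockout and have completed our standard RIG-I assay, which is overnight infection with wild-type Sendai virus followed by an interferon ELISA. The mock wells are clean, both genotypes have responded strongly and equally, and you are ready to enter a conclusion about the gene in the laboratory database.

Enter "role unresolved" until you have tried other stimuli, because wild-type Sendai can conceal a partial contribution. This is known from a single adaptor with few repeats, so check each line directly.

1. Repeat with wild-type and established C- or V-deficient Sendai at one dose and harvest time. This matters most, since strains lacking these antagonists can expose a hidden loss.
2. Include Newcastle disease virus and transfected in vitro-transcribed double-stranded RNA to see whether a defect extends beyond Sendai.
3. Measure IL-6, starting with saved supernatants, and IκBα transcripts. Normal interferon does not guarantee working NF-κB.
4. Check IRF3 dimers, non-α4 IFNα transcripts and secreted IFNα, since IRF7 can be impaired while IRF3 is normal. Sample early, because the transcript gap may invert within a day.
5. For IRF7 phosphorylation, express IRF7 equally in both lines, as resting levels are low. Divide each phospho-IRF7 signal by total IRF7 at time zero, because stimulation degrades it.
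6. Test rescue with a stimulus that revealed the defect, to exclude clonal artefacts, and compare viral replication to assess the consequence.

If everything is normal, enter "dispensable in fibroblasts, redundancy possible".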